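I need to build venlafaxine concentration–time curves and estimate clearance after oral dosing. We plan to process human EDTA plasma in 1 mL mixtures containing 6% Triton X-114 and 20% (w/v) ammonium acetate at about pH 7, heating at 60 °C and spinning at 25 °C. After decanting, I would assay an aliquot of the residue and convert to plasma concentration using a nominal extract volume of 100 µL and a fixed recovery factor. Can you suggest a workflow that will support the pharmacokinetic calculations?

A curve calculated that way could run too low and make clearance look too high. At your salt level, the surfactant can come to rest between two aqueous layers, and decanting leaves the deeper one in the tube. Suppose 30 µL of it became mixed with 100 µL of extract. Your aliquot would read nearly a quarter low. Across the curve, that would raise apparent oral clearance, which is dose divided by area under the curve, by about 30%.

Begin with 10% salt, which gives two layers with the extract at the bottom. Your 20% offers only about a tenth more antidepressant recovery on average, while taking the 10% mixture to about pH 10 offers roughly a third more.

Mix 250 µL of plasma with 50 µL of internal standard, 300 µL of 20% Triton X-114, 400 µL of 25% ammonia and 100 mg of ammonium acetate. Give it 5 minutes of vortexing, 20 minutes at 60 °C, and 5 minutes at 10,000 g and 25 °C. Decant and take up the extract in 500 µL of ethanol. Replace the nominal-volume conversion with plasma calibrators processed identically, using drug-to-internal-standard ratios.

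If that covers your lowest expected concentration, stop developing. If you still have reason to use more salt, run spiked plasma at that level, count the layers and identify the viscous phase.

Where it lies beneath a single aqueous layer, decanting is enough. Where it lies between two, decant replicate tubes and, in half of them, lower a microsyringe to the bottom and withdraw the aqueous liquid before measuring or diluting. Compare retained volume, recovery and matrix effect between the halves and against a 10% tube. If withdrawal helps and the high-salt version outperforms that reference, apply it to every sample and calibrator. If it does not, build your curves with 10% salt at pH 10.2.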